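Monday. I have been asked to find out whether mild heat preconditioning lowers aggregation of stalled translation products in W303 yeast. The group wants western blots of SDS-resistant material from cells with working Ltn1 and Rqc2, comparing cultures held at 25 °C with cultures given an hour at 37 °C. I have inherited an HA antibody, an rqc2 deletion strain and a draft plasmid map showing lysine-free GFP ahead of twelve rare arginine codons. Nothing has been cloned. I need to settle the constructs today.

I should build the reporter from lysine-free Protein A ZZ and stall it with a hammerhead ribozyme. The draft gets one thing right: without lysines, a chain evades Ltn1 and can collect CAT tails from Rqc2. But GFP accumulates badly after that change, and with rare arginine codons it gives tails without visible aggregates in plain extracts. I cannot measure a decrease from a blank baseline. ZZ stays abundant without lysines, which is the property I need.

For cloning, I will HA-tag ZZ and turn each lysine into arginine, picking codons yeast prefers so I add no stalls. I must inspect the tag and junctions too. The ribozyme and an in-frame GFP follow, with no stop. Cleavage strands ribosomes on an end that has no poly(A) to translate into lysines. Making this with and without lysines, each with and without a stop ahead of the ribozyme, gives me four plasmids.

My first blot will compare the stop pair. If the lysine-free band is far weaker, I have a carrier problem and should go no further.

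Next come the stalling pair at 25 °C. I will clear for five minutes at about 1,000 g, because 16,000 g would pellet my signal, then boil in SDS and blot with the stack attached. The lysine-containing chain should be largely degraded. The other should show hardly any crisp monomer, a tailed smear just above that size and an aggregate smear far higher. I will record those separately and disregard any discrete fusion from uncleaved RNA. Both smears should be missing in the rqc2 strain.

Only then do I apply heat. If I see tails alone, I can try proteasome inhibition with immunoprecipitation, though that perturbs the proteostasis I am studying.

The evidence is only qualitative. Misfolding of the GFP is unproven, and the ribozyme may contribute too, so I will pilot any departure from this pairing.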